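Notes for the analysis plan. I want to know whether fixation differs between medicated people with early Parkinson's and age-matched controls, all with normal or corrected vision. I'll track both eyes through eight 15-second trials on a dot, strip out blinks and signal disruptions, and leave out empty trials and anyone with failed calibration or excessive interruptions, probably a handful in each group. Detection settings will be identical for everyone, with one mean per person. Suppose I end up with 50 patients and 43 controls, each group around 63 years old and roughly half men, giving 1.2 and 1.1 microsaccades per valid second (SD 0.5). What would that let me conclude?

I could conclude that there is no clear difference in microsaccade rate between medicated people with early Parkinson's and controls on this task, and that a large difference is unlikely.

The estimated difference is 0.1 per second. With an SD of 0.5 and groups of 50 and 43, its standard error is about 0.10, giving a 95% confidence interval of roughly −0.11 to +0.31 per second and a p value of about 0.34. The data would therefore fit anything from a rate about 10% lower in patients to one about 28% higher. That rules against a halving or a 50% increase, but leaves room for a modest rise.

Could the exclusions have hidden a difference, if the least steady fixators were the ones I lost? Even if five excluded patients had rates a full SD above the rest, restoring them would raise the patient mean by only about 0.05 per second, and similar losses among controls would tend to offset that. My reading would stay the same. Dividing by valid time accounts for data lost to blinks, the groups are comparable in age and sex, and one mean per person keeps the observations independent.

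I'll report both means, the difference with its interval, and the number excluded from each group, and state that microsaccade rate during brief fixation was similar in treated early Parkinson's and controls, at a little over one per second.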